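A marker is known to be exclusive only among the cells against which it has been tested. In another tissue or condition, other cells may carry it, and their properties are then credited to the intended population.

For example, dividing precursors of the brain's myelin-making cells are counted by staining for NG2 and a division marker. Dividing microglia, the resident immune cells, can also label for NG2. Irradiation makes more of them divide, so part of an immune response is scored as a precursor response, unless a microglial stain exposes it.

**Worked case**

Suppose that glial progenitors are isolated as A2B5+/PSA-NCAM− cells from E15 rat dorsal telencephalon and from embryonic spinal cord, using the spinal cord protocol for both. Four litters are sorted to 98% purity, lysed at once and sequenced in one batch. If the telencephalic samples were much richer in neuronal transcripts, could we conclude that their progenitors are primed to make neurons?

One selection rule is being trusted in two tissues, although it was developed in only one. Any difference could therefore lie in which cells were collected. As with NG2, a second population meets the rule more often on one side of the comparison, and its transcripts would pass for a property of progenitors. The purity figure measures only agreement with the rule.

The conclusion would be unjustified. About 78% of this telencephalic fraction consists of βIII-tubulin+ postmitotic neurons, which stricter gates retain. Microglia can be struck from a count, but these neurons must be removed before bulk lysis. Culture for about seven days on fibronectin/laminin in defined, serum-free medium with 10 ng/mL bFGF, passaging twice, so that the neurons die or are discarded unattached. Treat the spinal cells identically, confirm that sister cultures lack βIII-tubulin, and compare the two as culture-expanded populations.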